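Arginine 509 lies where two BRAF kinase molecules meet, outside the drug pocket. Replacing it to test the importance of pairing nevertheless weakens the binding of some inhibitors, probably through coupled changes in shape. A diminished drug response can thus be blamed too heavily on lost pairing.

Likewise, shortening a tail that binds 14-3-3 proteins lowers its affinity, but also impedes the phosphorylation on which binding depends. Cell assays make the affinity loss look enormous. In both cases an unnoticed second defect swells the importance of the first.

**Practice question**

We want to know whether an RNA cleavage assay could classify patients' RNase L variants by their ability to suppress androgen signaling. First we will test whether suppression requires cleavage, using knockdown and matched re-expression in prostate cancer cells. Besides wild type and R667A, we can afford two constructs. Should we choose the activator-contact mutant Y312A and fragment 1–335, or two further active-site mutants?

**Match the parts**

Both options infer a function's importance from alterations that may reach beyond it.

| Alteration | Property under test | Additional loss |
|---|---|---|
| BRAF interface change | Pairing | Drug binding |
| Shortened tail | Affinity | Phosphorylation |
| RNase L active-site change | Cleavage | Possibly partner binding |

Three mutations in one site could share a side effect. Their agreement would look like confirmation, and we might adopt a test that labels variants as unable to suppress merely because they cannot cleave.

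**Answer**

Choose Y312A and the fragment, which reach inactivity through different mechanisms. R667A fails to suppress androgen signaling even when well expressed, whereas Y312A suppresses fully without detectable cleavage. The fragment also suppresses, at least with endogenous protein present.

Confirm each construct's activity by ribosomal RNA cleavage after 2-5A transfection in cells lacking endogenous activity, and list it beside suppression. Bulk assays can miss weak cutting, so test the fragment in knockout cells if possible. If a verified inactive construct suppresses, treat cleavage as probably dispensable, and do not classify the patients' variants by cleavage alone.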